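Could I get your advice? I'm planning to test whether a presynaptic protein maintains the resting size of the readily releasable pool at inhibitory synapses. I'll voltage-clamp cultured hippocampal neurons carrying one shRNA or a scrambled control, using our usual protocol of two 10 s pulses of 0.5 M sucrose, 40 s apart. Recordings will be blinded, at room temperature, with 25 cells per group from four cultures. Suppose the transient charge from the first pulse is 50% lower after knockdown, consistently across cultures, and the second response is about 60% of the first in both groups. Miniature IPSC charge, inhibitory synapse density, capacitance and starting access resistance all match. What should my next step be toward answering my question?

Sucrose charge reflects the number of synapses, the vesicles released at each, and the charge per vesicle. Your synapse density, capacitance and miniature charge match, so a halved first response points toward fewer releasable vesicles per synapse.

The second response reaching only 60 percent might look troubling. Forty seconds at room temperature may not allow full recovery of vesicles, receptors or the chloride gradient. But your question concerns the resting pool, which the first pulse measures before any of that recovery is needed. Lengthening the interval would not change your answer.

Next, reading charge as a vesicle count assumes that the receiving cell responds in proportion to release. Prolonged GABA release can desensitize receptors and shift chloride, and large currents strain the clamp. With matched access resistance, though, these effects should compress the larger control response more, making your difference look smaller. Blinding and consistency across four cultures likewise argue against bias or one odd preparation.

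The assay is simplest in an isolated neuron synapsing onto itself, where the recorded cell also supplies the terminals. In a network, sucrose releases vesicles from other neurons, so those must carry the knockdown. Transducing the whole culture would satisfy that, whereas sparse transfection would not. You haven't specified the delivery, but a large effect with unchanged miniature charge fits a presynaptic action.

What remains is that everything rests on one hairpin. A scrambled sequence controls for delivery and hairpin expression, but it does not share your shRNA's unintended targets. Silencing some other gene needed for vesicle priming could reproduce every observation, just as consistently.

Your next step should be a rescue with an shRNA-resistant version of the protein, recorded blind alongside knockdown and scrambled sister cultures under your existing protocol. Confirm by staining that the protein is lost from inhibitory terminals and restored there to roughly normal levels. I am quite sure this is the most informative experiment, and recovery of the first response would strongly support your hypothesis.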